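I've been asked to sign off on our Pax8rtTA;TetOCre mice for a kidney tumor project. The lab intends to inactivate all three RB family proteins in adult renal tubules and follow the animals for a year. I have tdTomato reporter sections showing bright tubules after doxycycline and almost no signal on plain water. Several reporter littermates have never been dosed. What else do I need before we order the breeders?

I need thymus from those undosed littermates. This driver can recombine in thymic epithelium without doxycycline, even when a target such as oviduct stays clean, so dark kidneys don't settle it. RB family loss makes that epithelium proliferate until the thymus fatally restricts breathing. My tissue list must cover wherever our mutation could do damage, as well as Pax8 territory.

Published evidence is thin, so I'll stain our own sections for keratin and count the fraction of epithelial cells that are red. If they're labeled, I'll pilot the real genotype, dosed and undosed, before we expand.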